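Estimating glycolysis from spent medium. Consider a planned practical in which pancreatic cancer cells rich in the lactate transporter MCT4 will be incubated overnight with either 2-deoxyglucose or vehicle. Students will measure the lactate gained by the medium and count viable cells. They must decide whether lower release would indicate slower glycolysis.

Interpretation depends on where the treatment acts. Partial inhibitors of lactate transport can leave sustained output nearly intact, so they cannot be assumed to block glycolysis. Because laboratories obtain different results with them, users must check their own cells.

Deoxyglucose, however, inhibits glycolysis near its beginning. Less lactate is made, and no adjustment of export can replace it, so transport measurements are unnecessary.

Divide the lactate gained by incubation time and mean viable cell number, compare with vehicle, and read a lower rate as slower glycolysis.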